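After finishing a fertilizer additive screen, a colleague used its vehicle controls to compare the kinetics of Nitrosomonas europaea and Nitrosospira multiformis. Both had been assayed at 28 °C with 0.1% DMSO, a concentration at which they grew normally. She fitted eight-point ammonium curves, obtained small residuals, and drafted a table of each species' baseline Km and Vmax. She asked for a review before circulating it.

The table cannot yet be called a baseline. This much DMSO can leave growth untouched while cutting both apparent parameters by something like 10% to a third. Using it equally in both species does not protect the comparison, because N. multiformis appears to respond more strongly. Small residuals offer no reassurance either, since a curve with both parameters reduced still fits well.

She should label the present values as solvent-specific and probably low, then remeasure without solvent. Experience varies between laboratories, so she should check the effect in her own strains and avoid any borrowed correction factor.

For each species, she can divide four independent washed cultures between plain medium and 0.1% DMSO, running curves to saturation together at matched pH and temperature. Separate fits will give each culture a DMSO-to-plain ratio for Km and another for Vmax. She should compute mean ± 3.18 × SD/2 on the log ratios and exponentiate. The screen data are reusable only if both 95% intervals sit inside a tolerance chosen beforehand. The revised table should give solvent-free means and intervals, with solvent bias listed separately.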